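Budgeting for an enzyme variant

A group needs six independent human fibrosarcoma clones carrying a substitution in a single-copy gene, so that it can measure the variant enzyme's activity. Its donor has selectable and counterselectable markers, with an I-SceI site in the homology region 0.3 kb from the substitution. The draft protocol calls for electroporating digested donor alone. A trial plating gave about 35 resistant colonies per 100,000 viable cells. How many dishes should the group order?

Settle how the donor will be cut before ordering. Most resistant colonies are random integrants, and scaling up pre-cut donor may still produce no targeted clones. Circular donor cleaved inside these cells can give about three times as many colonies, with targeted clones on the order of one per thousand. Linear DNA may be degraded during delivery, although this is unproven.

1. Move the cut about 1 kb from the substitution, leaving homology on both sides. Budget for roughly half to two thirds of targeted clones to retain the edit there, against perhaps a fifth at the present spacing.

2. Electroporate 10 micrograms of circular donor with about 13 micrograms of plasmid encoding nuclear-localized I-SceI in 0.8 mL.

3. Pilot this at several plating densities beside pre-cut donor and uncut donor without nuclease. Equalize total DNA with empty vector, since extra DNA could itself improve recovery.

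4. Plate about 500 unselected cells per condition to obtain plating efficiency. Calculate integration frequency as resistant colonies/(cells plated × plating efficiency).

5. Calculate dishes as edited clones wanted/(integration frequency × viable cells per dish × targeted fraction × retention fraction). With provisional values, 6/(0.001 × 100,000 × 0.001 × 0.6) gives 100 dishes. That means screening about 10,000 colonies, and six is only the average yield, so add a margin.

6. Allow for PCR across both junctions, confirmation that the unmodified locus product has disappeared, and sequencing of the edit. A donor can acquire one correct junction by copying flanking sequence and then integrate elsewhere.

7. Counterselect for backbone loss to resolve the duplication that targeting creates. Sequence again before assaying the enzyme.

These planning values rest on one cell line, locus and protocol. The targeted fraction may be severalfold higher or lower, and retention is poorly established. Genotype an initial batch and revise the order accordingly. Do not use these values if the chromosome is also cut.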